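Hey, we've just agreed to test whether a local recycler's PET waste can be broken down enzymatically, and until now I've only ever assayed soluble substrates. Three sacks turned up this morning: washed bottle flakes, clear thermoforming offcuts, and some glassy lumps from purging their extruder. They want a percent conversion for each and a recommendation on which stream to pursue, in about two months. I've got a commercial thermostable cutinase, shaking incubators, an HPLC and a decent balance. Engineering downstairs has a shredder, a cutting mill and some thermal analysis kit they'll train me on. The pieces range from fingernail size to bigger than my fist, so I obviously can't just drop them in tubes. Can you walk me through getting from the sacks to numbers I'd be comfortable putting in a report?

I'd mill all three streams to the same size, measure crystallinity, and calculate conversion from soluble products by HPLC. My bet is the offcuts, since cutinases mainly attack amorphous PET. Bottle flakes are often around 30% crystalline, and lumps can hide slowly cooled, crystalline cores.

Sample throughout each sack, remove foreign material, wash and dry at 40 °C or below. Ask whether the offcuts contain PETG or PE layers. Have engineering saw and shred the lumps, then mill about 100 g per stream, pre-frozen and kept cold with liquid nitrogen or, failing that, dry ice, with good ventilation. Sieve to 250 to 500 µm, regrinding the oversize and recording losses. Run DSC on each powder at 10 °C/min. Crystallinity is the first heating's melting enthalpy minus cold crystallization enthalpy, divided by 140 J/g.

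For the offcuts and lumps, also run unground pieces in triplicate against the powder, comparing crystallinity and the height of the heat capacity step at the glass transition. Grinding can turn mobile amorphous PET into a rigid form that digests poorly without raising crystallinity, which could skew your ranking. Only the mobile fraction contributes to that step, so if it shrinks beyond replicate scatter, mill a fresh portion colder.

Start with 100 mg PET in 20 mL of 100 mM phosphate, pH 8, with 0.2 mg enzyme protein. Shake in sealed bottles at 65 °C, or lower if your enzyme requires it. Weigh each portion separately, as slurries pipette badly. After a pilot at three doses, run triplicates, enzyme-free blanks and an amorphous PET positive control. Sample at 0, 2, 6, 24, 48 and 72 hours, checking pH and evaporation. Quench with an equal volume of methanol and centrifuge.

Quantify terephthalic acid, MHET and BHET against standards on C18 at 240 nm, using an acidified water/acetonitrile gradient. Divide their summed moles, corrected for blanks, dilution and sampling, by the starting repeat units (0.52 mmol per 100 mg). Cross-check by weighing the washed, dried residue. If conversion plateaus, add fresh enzyme: a restart implicates the enzyme, while no response suggests resistant material.

Allow two weeks for preparation, two for piloting and three for comparison and a repeat. Include melted, water-quenched portions of any poor performer to show whether pretreatment rescues it. Report conversion with standard deviation, time, dose, size and crystallinity, and weigh the ranking against available tonnage and pretreatment cost.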